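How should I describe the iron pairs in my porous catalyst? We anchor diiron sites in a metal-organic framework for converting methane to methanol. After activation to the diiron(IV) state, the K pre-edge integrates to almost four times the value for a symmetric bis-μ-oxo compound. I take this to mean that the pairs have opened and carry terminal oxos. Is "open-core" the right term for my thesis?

Use "strongly distorted from centrosymmetry at one or both irons" for now. A closed pair with unequal bridge bonds can gain enough 3d–4p mixing to reach that same fourfold increase. This estimate rests on little beyond enzyme calculations, so recompute it for your framework.

To earn "open-core," collect EXAFS and Mössbauer spectra, because simulated areas cannot decide. Look for irons roughly 3.2 Å or more apart, versus 2.8–3.0 Å for closed pairs. A single narrow doublet would strengthen the case by disfavoring the lopsided closed form. Two doublets can arise from either arrangement.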